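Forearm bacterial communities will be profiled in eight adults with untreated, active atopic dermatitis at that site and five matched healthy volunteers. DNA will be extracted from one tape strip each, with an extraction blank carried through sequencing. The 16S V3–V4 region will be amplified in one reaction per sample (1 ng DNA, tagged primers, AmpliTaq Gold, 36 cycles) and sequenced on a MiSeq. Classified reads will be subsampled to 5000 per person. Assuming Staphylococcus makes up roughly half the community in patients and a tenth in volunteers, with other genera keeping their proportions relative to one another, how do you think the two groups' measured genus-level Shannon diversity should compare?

Sequencing 16S amplicons estimates each genus's share of the community, and Shannon diversity summarizes how many genera there are and how evenly reads are spread among them. When one genus comes to dominate a varied community, the index falls even if nothing is lost. Subsampling to 5000 reads puts everyone at equal depth.

A single 36-cycle PCR could distort the proportions by chance if it began with only a few dozen templates, since such drift arises mainly in the first cycles. However, 1 ng of bacterial DNA is roughly 300,000 genomes. Even if 99% of the tape-strip DNA were human, thousands of 16S copies would remain. Random variation in an abundant genus would then be around a percentage point or two, with no consistent direction, against a 40-point difference between groups. One reaction per sample is adequate for this comparison.

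Because the other genera keep their relative proportions, the expected result can be calculated. Let H be the Shannon diversity among those genera alone, using natural logarithms. With Staphylococcus at one half, total diversity is 0.69 + 0.5H, and at one tenth it is 0.33 + 0.9H. Patients have the lower value whenever H exceeds about 0.92, equivalent to only two or three equally common genera. Forearm skin is normally well above that. For a rough H of 2.5, patients would score about 1.9 and volunteers about 2.6. Patients will also have about 2500 non-Staphylococcus reads against 4500 in volunteers, so a few rare genera may be missed, with little effect on the index.

Measured genus-level Shannon diversity should be clearly lower in the atopic dermatitis group, mainly because Staphylococcus dominance reduces evenness.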